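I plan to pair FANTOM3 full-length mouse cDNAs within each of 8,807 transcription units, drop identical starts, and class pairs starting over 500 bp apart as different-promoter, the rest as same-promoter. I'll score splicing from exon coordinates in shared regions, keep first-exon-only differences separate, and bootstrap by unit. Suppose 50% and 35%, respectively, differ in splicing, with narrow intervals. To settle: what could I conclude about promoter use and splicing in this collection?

The first thing I would weigh is whether your two classes have equal opportunity to show a splicing difference. If differences arise roughly independently along a transcript, 35% of pairs differing corresponds to about 0.43 events per pair, and 50% to about 0.69. Opportunity alone would therefore require around 1.6 times as many comparable junctions in different-promoter pairs. Their genes may be longer, but starting far apart tends to shorten the shared region, which works against your result. Stratifying by shared junction count, and comparing within units containing both classes, would show how much gene structure contributes.

The second concern is that some distant starts are truncated cDNAs. Cap selection reduces these without eliminating them. However, a truncated copy of a same-promoter transcript should differ in splicing at about the 35% rate or less, so such clones would mainly dilute the contrast. For illustration, if they made up a fifth of your different-promoter pairs, the remainder would have a rate near 54%. Distinct promoters less than 500 bp apart would similarly tend to blur the gap. The more direct artefact, counting an alternative first exon as a splicing change, is already handled by your scoring.

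You could conclude that, in this collection, different promoter use as you define it is associated with more frequent splicing differences in shared regions, by 15 percentage points or about 1.4-fold. Splicing variation is also common among transcripts with nearby starts, and half the different-promoter pairs show none, so the association is partial. These percentages describe the sequenced cDNA pairs rather than transcript abundance in cells. They do not show that promoter choice causes the splicing change, since tissue or developmental state could influence both.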